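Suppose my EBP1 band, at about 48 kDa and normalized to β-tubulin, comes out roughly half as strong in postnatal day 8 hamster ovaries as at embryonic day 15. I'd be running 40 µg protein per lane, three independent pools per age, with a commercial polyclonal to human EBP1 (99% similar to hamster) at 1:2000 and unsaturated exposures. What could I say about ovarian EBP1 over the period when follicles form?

The first thing I'd consider is the denominator, since a halved ratio could mean that β-tubulin rose while EBP1 stayed put. Tubulin would have to roughly double as a share of total protein to explain the whole result. Some developmental drift is plausible, but doubling is unlikely for so abundant a structural protein, and with 40 µg in every lane you would see it as consistently heavier tubulin bands at day 8. A total-protein stain of the same membrane would confirm this, and would also reveal any flattening of the tubulin signal at that load.

The human antibody worries me less. At 99% similarity, a polyclonal should recognize hamster EBP1 well, and any small loss of affinity would apply equally at both ages. A clean band at 48 kDa fits the long isoform.

The ovary also changes its makeup over this interval, as many oocytes are lost and somatic cells multiply. That could contribute appreciably to a twofold difference if EBP1 is unevenly distributed between cell types. It wouldn't make the whole-ovary measurement wrong, but it leaves open whether individual cells are reducing their EBP1. Likewise, the ovary is growing, so a smaller share of its protein needn't mean less EBP1 per organ.

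Provided the three pools agree, you could say that ovarian p48 EBP1, relative to β-tubulin, is about 50% lower at postnatal day 8 than at embryonic day 15, a decline spanning the period in which primordial follicles first form. I'd take that as a real fall in relative abundance. Intermediate ages would tell you when it happens, and immunostaining would show in which cells. Saying that the fall drives follicle formation would require manipulating EBP1, for example in cultured ovaries.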